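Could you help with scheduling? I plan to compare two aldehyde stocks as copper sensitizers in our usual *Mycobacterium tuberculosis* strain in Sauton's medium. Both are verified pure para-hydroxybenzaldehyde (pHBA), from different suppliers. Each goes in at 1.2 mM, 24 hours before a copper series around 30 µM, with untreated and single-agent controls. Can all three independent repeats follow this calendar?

People usually worry that the partially lethal copper dose will drift between repeats, but your series covers that.

Putting two candidates on one calendar can also bias a comparison, provided that they work best at different timings. Distinct aldehydes can differ sharply. Methylglyoxal sensitizes when added with copper but protects when added earlier, while pHBA sensitizes with a day's lead and appears protective without it. Repeating a shared pretreatment for that pair would just reproduce a misleading ranking.

Your bottles, though, contain the same molecule, used at the same concentration, so the calendar has no difference in preferred timing to act on. Go ahead with all three repeats. Add both stocks on day −1, add copper on day 0, and plate after ten days at 37°C, comparing the stocks within each run.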